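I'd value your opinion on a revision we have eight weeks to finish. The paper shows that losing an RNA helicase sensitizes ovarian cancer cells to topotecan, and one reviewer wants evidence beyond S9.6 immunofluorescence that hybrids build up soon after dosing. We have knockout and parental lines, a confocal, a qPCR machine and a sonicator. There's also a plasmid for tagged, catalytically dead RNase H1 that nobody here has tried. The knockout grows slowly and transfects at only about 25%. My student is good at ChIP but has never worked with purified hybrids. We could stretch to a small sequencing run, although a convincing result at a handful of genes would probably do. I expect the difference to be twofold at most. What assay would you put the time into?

I'd put the time into R-ChIP with qPCR, using your dead RNase H1. It suits your student's skills, is independent of S9.6, and fixation captures early, short-lived hybrids.

Make stable pools, because uneven transient expression could swamp a twofold effect. Check that the construct has a nuclear localization signal and a selectable marker, then start selection now, with extra knockout dishes. Allow three to four weeks, and aim for modest, matched expression, since the protein can itself stabilize hybrids. Meanwhile, pilot the ChIP in transiently transfected parental cells.

Start with 5 to 10 million cells per IP and 1 to 10 µM topotecan for 5, 15 and 60 minutes, fixing in 1% formaldehyde for ten minutes. Then compare both lines at the best condition, using four biological replicates, about five active genes and two negative regions. Include untagged cells and a transcription block, such as 100 µM DRB for an hour beforehand. The binding-defective WKKD mutant is worth adding if you can get it quickly.

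If you have no enrichment or usable pools by week four, switch to DRIP-qPCR with RNase H-treated controls. It avoids transfection and often satisfies reviewers, though it still relies on S9.6. For DRIP only, give all dishes about 15 minutes in drug-free medium so Top1 can reseal the DNA, since immediate SDS lysis leaves nicks that probably let nearby hybrids unwind. Check that interval against immediate lysis in your first run. Order the DRIP reagents now, and spend the sequencing money on replicates.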